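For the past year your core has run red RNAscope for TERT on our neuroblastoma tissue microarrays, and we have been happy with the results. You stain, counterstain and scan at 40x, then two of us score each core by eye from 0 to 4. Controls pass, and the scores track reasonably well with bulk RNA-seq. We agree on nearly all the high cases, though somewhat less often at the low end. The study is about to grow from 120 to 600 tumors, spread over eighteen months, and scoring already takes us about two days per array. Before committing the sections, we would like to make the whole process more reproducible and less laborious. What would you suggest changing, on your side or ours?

The biggest gain would come from replacing scoring by eye with supervised dot counting in QuPath. We'd keep the assay, since it works and preserves comparability with your first 120 tumors.

On our side, we would:

- Fix the staining and scanner settings, keep the hematoxylin light and reserve reagent lots as expiry dates allow.
- Include TERT-high, low and negative cell pellets in every run to catch drift.
- Cut sections shortly before staining, with adjacent ones for PPIB and dapB.

On yours, we suggest that you:

- Build arrays with two or three cores per tumor, mixing risk groups across blocks.
- Develop the analysis on existing scans, excluding stroma, necrosis and lymphoid aggregates.
- Validate it against manual counts on 30 to 50 separate cores, weighted toward low expressers, then lock the settings and PPIB cutoff.
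- Report mean dots per tumor cell and percent positive, estimating clusters by area.
- Review overlays quickly, and double-score only flagged cores plus a random tenth.

If crowded nuclei defeat segmentation, use dots per tumor area. HALO is a good paid alternative if you want vendor support. Very low cases will remain uncertain, so define an equivocal band using the negative controls.

A good first step is a pilot on two arrays you have already scored, which costs no tissue. Neuroblastoma's dark, packed nuclei may hide sparse dots in brightfield, so we'd check that before you lock the settings. The red product fluoresces, letting us reimage low and negative cores through a TRITC/Cy3 filter, with dapB at the same exposure. If that reveals enough extra signal to change scores, count dots in fluorescence throughout, including the first 120 tumors, and keep brightfield for morphology.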